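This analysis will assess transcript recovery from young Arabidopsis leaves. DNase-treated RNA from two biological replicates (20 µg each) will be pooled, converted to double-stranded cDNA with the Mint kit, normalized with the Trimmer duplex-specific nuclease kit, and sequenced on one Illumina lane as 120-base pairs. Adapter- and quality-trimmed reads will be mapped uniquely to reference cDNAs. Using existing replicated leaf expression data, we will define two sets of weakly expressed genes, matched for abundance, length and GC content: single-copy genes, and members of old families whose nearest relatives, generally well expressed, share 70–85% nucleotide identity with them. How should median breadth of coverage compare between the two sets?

Median breadth should be about the same in the two sets. Normalization could deplete a rare transcript if it annealed to an abundant relative and was digested with it. At 70–85% identity, however, such hybrids form slowly and are much less stable at the usual 68°C, and the nuclease prefers well-matched duplexes. Abundant cDNAs also reanneal rapidly with their own complements, leaving little to capture relatives. Losses in unusually conserved stretches should barely move the median. Unique mapping is similarly safe, since a 120-base read will differ from the relative at roughly 18–36 positions. We will therefore read breadth in both sets as mainly reflecting abundance and sequencing depth.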